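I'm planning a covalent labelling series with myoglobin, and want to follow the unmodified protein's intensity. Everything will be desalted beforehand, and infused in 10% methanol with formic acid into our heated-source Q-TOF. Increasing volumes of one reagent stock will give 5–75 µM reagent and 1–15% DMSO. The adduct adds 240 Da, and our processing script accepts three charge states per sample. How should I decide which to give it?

You might fear overlap between modified and unmodified peaks, but 240 Da separates them by at least 10 m/z units at the main charge states.

The harder problem is that your solvent composition climbs with your dose. If a vehicle changes how signal is shared among peaks, any fixed subset acquires a trend of its own, which passes for a dose response.

With states chosen at the bottom of your series, added DMSO could pull unmodified protein out of the selection, and you would overestimate labelling.

Up to about 3%, DMSO changes charge little or raises it slightly. At roughly 5–15% it can lower charge, even in acid-unfolded protein, by two or three near 15%. Its low volatility doesn't ensure supercharging, and moderate levels may instead compact the protein. Experience elsewhere is mixed, so map this on your own source.

With no reagent present, merge a constant protein flow with DMSO and diluent streams, varying their ratio at constant total flow to cover 0–15%. About forty one-second steps can suffice. Record whole envelopes at the final settings, correcting for dilution and transit delay. At each concentration you will use, choose the adjacent three states with the largest sum, and compare each sample with a vehicle control at that concentration. Flush afterwards and repeat the DMSO-free control, because DMSO lingers in tubing.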